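A thousand bases of DNA are customarily left on either side of each gene used to train a gene-finding program. That margin can make one program, SNAP, markedly worse at locating coding segments, while another, GlimmerHMM, hardly changes. Nobody knows why, so several margins have to be tried for each.

The wider point is that handing competitors identical inputs can handicap them unequally. Consider a question from vaccine research.

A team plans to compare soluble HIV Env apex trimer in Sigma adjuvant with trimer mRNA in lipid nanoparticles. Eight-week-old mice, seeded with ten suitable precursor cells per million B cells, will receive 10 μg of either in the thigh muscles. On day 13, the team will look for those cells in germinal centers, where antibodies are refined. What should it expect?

Here again, dissimilar competitors share a default, which will flatter whichever is better adapted to it. The vaccines stand in for the programs and the injection site for the margin, though the likeness is one of design and not mechanism.

Which vaccine suffers has to be learned from immunology. The mRNA should recruit well and the protein scarcely at all, inviting the verdict that it is inert. Yet the same protein dose primes these cells when delivered into the abdominal cavity.

To learn whether the protein can work, the team should inject 10 μg intraperitoneally, in 100 μL of buffered saline plus 100 μL of adjuvant. It should examine spleens on day 8 for early priming, and on day 13 alongside the mRNA group's draining lymph nodes. Protein in the thigh belongs in a third group, as a control for route.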